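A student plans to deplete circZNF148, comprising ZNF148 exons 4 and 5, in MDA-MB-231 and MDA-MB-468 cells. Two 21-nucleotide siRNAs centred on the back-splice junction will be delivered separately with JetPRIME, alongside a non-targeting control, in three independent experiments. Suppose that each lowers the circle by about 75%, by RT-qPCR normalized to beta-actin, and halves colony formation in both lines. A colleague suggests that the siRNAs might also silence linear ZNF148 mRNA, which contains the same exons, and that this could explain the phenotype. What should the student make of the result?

The colleague's suggestion depends on whether the linear mRNA contains the sequence that the siRNAs recognize. It contains both exons, but in the order 4 followed by 5. The back-splice joins the end of exon 5 to the start of exon 4, creating a sequence found in the circle and absent from the normal linear transcript.

A 21-nucleotide siRNA centred on that junction can pair with only about 10 or 11 consecutive nucleotides at either site in the linear mRNA. Efficient cleavage by Argonaute 2 requires pairing through the seed and across the centre of the guide, which a half-site does not provide. The concern would have force if an siRNA sat mostly within one exon, but these are centred. A seed match alone can cause microRNA-like repression, although that is usually weak at an isolated site and is unlikely to reduce ZNF148 enough to halve colony formation.

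The result also recurs with two separately delivered siRNAs, in two cell lines and across three experiments, relative to a non-targeting control. Measuring linear ZNF148 in the existing RNA with primers outside exons 4 and 5 would document specificity, and it should be essentially unchanged.

The student should take the result as good evidence that circZNF148 supports colony formation in both lines, with roughly 75% depletion halving it. Silencing of the host mRNA is an unlikely explanation.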